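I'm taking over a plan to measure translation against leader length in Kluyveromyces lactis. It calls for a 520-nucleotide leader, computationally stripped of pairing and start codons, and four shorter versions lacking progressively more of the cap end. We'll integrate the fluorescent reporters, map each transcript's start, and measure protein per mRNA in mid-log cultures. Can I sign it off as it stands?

Anyone would ask whether the transcripts will really have the intended lengths, but the start mapping will tell me that.

I'm less comfortable treating the extra sequence as blank filler. It has been heavily selected, and selection for one trait drags others along. Whatever came with it will be scarce in my shortest construct and plentiful in my longest.

Removing pairing can enrich C-rich motifs. In Saccharomyces cerevisiae they are reported to repress initiation, and probably make length seem costlier than it is. I don't know that K. lactis responds to them, but if so, I'd get too steep a curve and wrongly blame scanning. Five different cap ends would muddy it further.

So I won't sign until motif count is uncoupled from length. I'll regenerate the leader with those motifs prohibited, keep the first 45 nucleotides and start codon context throughout, and delete only between them, checking each junction. I'll also include one unpaired, motif-rich leader with the same ends and the maximum length. If my suspicion holds, it should give less protein per mRNA than its motif-free partner.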